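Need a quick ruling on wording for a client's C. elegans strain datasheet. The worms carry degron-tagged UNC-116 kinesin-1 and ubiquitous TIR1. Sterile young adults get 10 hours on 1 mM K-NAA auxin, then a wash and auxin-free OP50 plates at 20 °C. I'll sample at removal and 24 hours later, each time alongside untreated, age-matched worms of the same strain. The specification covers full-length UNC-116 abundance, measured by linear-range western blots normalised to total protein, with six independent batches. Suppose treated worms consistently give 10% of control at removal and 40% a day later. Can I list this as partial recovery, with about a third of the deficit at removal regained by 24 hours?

The arithmetic comes first. At removal the treated worms are 90 percentage points below control, and a day later they are 60 points below. They have closed 30 of the original 90 points, which is one third. What remains to be settled is whether that narrowing really reflects protein coming back.

A ratio can rise because its denominator falls, so the assumption to examine is that the control makes a reasonable yardstick. Adults change with age, and TIR1 can degrade some tagged protein even without auxin. However, for the treated worms to move from 10% to 40% while gaining nothing, control UNC-116 would have to fall fourfold relative to total protein in one day. That is implausible for an essential motor in young adults, particularly as any background degradation has been operating all their lives. Modest drift is covered by comparing with the same strain at the same age.

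Next, consider whether the extra signal could come from somewhere else. Embryos or larvae could contribute fresh protein, but these worms are sterile. Degradation fragments do not count because you measure the full-length band. Normalising to total protein allows for differences in loading and growth, while linear-range detection and six consistent batches make a blotting accident unlikely. The faint 10% band is the least precise measurement, but even if it were really 5% or 15%, the fraction regained would be 37% or 29%.

Finally, auxin may linger after washing, and tissues may recover at different speeds. Both could help explain why recovery is incomplete, but neither changes the whole-worm abundance reached under your protocol. Whether transport has resumed lies outside an abundance specification.

Yes, you can list it that way with confidence. Write: "Full-length UNC-116 abundance partially recovers, from 10% of untreated, age-matched control at auxin removal to 40% after 24 hours at 20 °C, regaining about one third of the initial deficit (six independent batches)."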